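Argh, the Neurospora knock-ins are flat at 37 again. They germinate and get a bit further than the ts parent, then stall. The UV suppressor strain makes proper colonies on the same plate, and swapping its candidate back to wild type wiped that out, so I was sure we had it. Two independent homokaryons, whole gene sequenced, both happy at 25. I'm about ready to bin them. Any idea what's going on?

Don't bin them. The reversion says your candidate is necessary, and the knock-ins' extra growth suggests that it helps but isn't sufficient at 37. It may be enough when slightly cooler, so compare the parent, knock-ins, revertant and suppressor side by side at 30, 32, 34, 35, 36 and 37, measuring temperature at the plates. The window could be narrow, so add half-degree steps around where the parent just starts to grow. A clear advantage over the parent in both knock-ins would confirm partial suppression.

As for why the UV strain does better, I'd consider these, in order.

1. It carries a second mutation that is also needed at 37. Cross it to a knock-in of opposite mating type, so that all progeny carry both the ts allele and the candidate. Germinate at 25 and test about 50 at 37. Roughly half growing suggests one extra locus, and a quarter suggests two. Sequence pools of growers and non-growers to find it.
2. The knock-in design weakens expression. A nearby marker or tag would affect both isolates despite a perfect coding sequence. Suspect this if growth in that cross tracks with the unmarked allele, then compare transcript levels and rebuild without the marker.
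3. The recipient background interferes. If you used a mus-51 or mus-52 strain, check whether failure tracks with that deletion, and cross it out.

If your reversion left a marker behind, also check that the same marker with the suppressor allele retained still allows growth, since the swap itself could have damaged expression.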